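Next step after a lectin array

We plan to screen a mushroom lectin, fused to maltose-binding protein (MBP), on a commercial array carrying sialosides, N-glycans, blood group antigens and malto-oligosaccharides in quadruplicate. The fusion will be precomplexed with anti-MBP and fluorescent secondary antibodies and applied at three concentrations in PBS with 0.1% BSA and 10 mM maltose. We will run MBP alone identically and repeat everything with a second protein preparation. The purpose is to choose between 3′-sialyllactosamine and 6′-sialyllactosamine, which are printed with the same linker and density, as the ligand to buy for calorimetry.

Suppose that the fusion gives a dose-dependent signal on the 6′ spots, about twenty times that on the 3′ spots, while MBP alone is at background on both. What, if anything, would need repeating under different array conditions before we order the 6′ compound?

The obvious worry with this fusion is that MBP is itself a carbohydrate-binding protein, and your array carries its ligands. Could that affect this choice? It would matter if you were interpreting the malto-oligosaccharide spots, where clustered MBP might hold on to densely printed ligands despite the free maltose. But you are comparing two sialosides, and MBP alone is at background on both under identical conditions. That makes the tag and the antibodies very unlikely sources of the 6′ signal.

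The matched linker and density make the comparison fair, while quadruplicates and a dose response argue against a printing defect. If maltose also competed for the lectin's site, it should weaken binding to both isomers without reversing their order. Precomplexing can magnify a modest preference through avidity, so twentyfold in fluorescence need not mean twentyfold in affinity, but measuring affinity is what the calorimetry is for.

Provided the second preparation you have already planned agrees, nothing needs repeating under different array conditions. Go ahead and order the 6′-sialyllactosamine.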